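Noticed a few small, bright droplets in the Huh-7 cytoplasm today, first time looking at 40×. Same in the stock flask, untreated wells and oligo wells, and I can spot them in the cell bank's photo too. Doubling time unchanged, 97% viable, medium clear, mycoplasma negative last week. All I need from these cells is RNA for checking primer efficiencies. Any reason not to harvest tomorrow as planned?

No, go ahead and harvest tomorrow. These are almost certainly lipid droplets, which Huh-7 cells normally carry and which become obvious at 40×. Their presence in untreated cells and the bank's photo, with normal growth and viability, is reassuring, and they won't interfere with a standard RNA extraction.

For the primer efficiencies:

- Use untreated cells at about 70 to 80% confluence, since knockdown would shorten your usable dilution range.
- Treat the RNA with DNase and include no-RT and no-template controls.
- Run five points of fivefold cDNA dilutions in triplicate, or twofold for scarce targets, aiming for 90 to 110% efficiency. Start from cDNA diluted at least 1:5, because neat RT mix can inhibit PCR.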